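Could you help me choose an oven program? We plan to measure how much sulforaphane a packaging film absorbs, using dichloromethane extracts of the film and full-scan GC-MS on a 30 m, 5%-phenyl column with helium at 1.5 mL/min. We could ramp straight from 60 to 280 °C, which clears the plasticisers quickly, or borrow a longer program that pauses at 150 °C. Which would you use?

Your programs differ in what the molecule must endure before it is identified. A step meant only to separate or reveal a fragile compound can also transform it, so that the original reads low and a relative appears. Enzymologists meet this when supplementary iron replaces a peroxide product with an isomer, probably by cleaving its oxygen–oxygen bond, and the enzyme gets credit for the wrong compound.

For you, the stress is minutes spent in a hot column. Heat converts sulforaphane to 3-butenyl isothiocyanate, so the straight ramp could understate uptake and suggest that the film degrades what it absorbs. How much your column would lose is uncertain.

Take the longer program. Hold 60 °C for 1 minute, climb at 10 °C/min to 150 °C, and stay there for 14 minutes, or until sulforaphane has fully eluted. Then clear the plasticisers at 280 °C. Brief heating is tolerated, so use a 225 °C inlet at 20:1 split and a transfer line at 250–290 °C. Finally, inject pure sulforaphane and trace m/z 113 throughout. Column breakdown makes a broad hump just before sulforaphane, which you would miss by inspecting only the product's usual early peak.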